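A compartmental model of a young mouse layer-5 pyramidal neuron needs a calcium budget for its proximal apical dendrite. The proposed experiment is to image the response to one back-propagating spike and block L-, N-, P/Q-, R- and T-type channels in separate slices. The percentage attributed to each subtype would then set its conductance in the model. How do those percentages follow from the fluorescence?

Fluorescence reflects summed, voltage-dependent influx. Hence, for selective block:

signal lost = target's influx + (other influx before − other influx after).

The bracket cancels if the spike is unchanged. Here, however, N-type block broadens the spike and increases calcium, while combined ML218 and NNC 55-0396 lowers its height and decreases calcium.

Because laboratories report differing effects, compare height and width at your own imaging site across every blocker and vehicle. Set conductances only from selective blocks that reduce calcium without reshaping, and list the rest, unranked, as drug-sensitive fractions.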